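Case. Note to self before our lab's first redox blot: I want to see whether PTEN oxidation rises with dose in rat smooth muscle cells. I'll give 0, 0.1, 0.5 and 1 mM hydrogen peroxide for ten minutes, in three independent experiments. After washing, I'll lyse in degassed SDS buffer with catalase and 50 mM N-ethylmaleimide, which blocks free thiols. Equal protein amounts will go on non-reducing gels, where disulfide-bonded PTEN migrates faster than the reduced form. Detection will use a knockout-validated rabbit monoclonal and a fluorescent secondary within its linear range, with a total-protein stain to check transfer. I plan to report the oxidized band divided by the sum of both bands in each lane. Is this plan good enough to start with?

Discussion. The reported value is the faster band's share of the PTEN signal in one lane. For it to follow oxidation in the cells, the disulfide must be preserved at lysis, the two forms must separate, and both must be detected in proportion to their amounts.

Oxidation during lysis could raise the value in step with dose, since the higher doses leave more peroxide behind. However, washing removes most of it, and 50 mM N-ethylmaleimide caps thiols as SDS exposes them. Catalase may not last long in SDS, but the protection does not depend on it. Loss of the disulfide is similarly unlikely, because denaturation and alkylation stop the cellular reductases and the gel contains no reductant.

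Unequal loading or a change in PTEN abundance could alter either band, but dividing by their sum within the lane cancels that. An unrelated protein posing as the faster band is unlikely with a knockout-validated antibody, and detection within the linear range deals with saturation. The antibody might prefer one form, or the forms might transfer slightly differently. A constant bias of that sort would distort the absolute fraction while preserving the order of the doses, and the order is what the question concerns.

The remaining way for oxidation to rise without the number rising is overoxidation of the catalytic cysteine, which would prevent the disulfide and leave the protein in the slower band. From general knowledge of PTEN, its nearby partner cysteine captures the first oxidation product efficiently, and ten minutes at these concentrations is a customary range for seeing the shift. Overoxidation might flatten the top of the curve, but it is unlikely to erase the rise from the untreated sample. That sample also supplies the baseline for any handling artefact, and three independent experiments will show whether the trend repeats.

None of these possibilities justifies a change, and a rising oxidized fraction, perhaps levelling off near 1 mM, is the probable outcome. The plan is good enough to start as written.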